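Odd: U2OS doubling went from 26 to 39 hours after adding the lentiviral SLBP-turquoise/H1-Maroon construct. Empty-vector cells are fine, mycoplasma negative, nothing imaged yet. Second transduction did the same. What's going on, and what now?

My best bet is the H1-Maroon. Stable lentiviral expression of this fusion can slow U2OS growth, possibly because excess linker histone disturbs chromatin, and a repeatable effect with healthy empty-vector cells points to the insert. Next is a higher effective viral dose than the control received, followed by lingering selection stress if you used antibiotic. SLBP is less likely if it's the usual degron fragment.

1. Delete H1-Maroon. It reports mitotic condensation, and SLBP with Cdt1 and Geminin is enough for G1, S and G2. Confirm the sites on your map, cut with EcoRI, gel-purify the backbone, religate and sequence the junction.
2. Repackage, transduce fresh cells with a virus dilution series and keep a well that is 10 to 30% positive, which gives mostly single integrations. Count growth over four days beside empty-vector cells to confirm doubling near 26 hours.
3. Meanwhile, if you're still selecting, grow one flask without antibiotic for a week. Count dead cells too, since cell loss also lengthens apparent doubling time. For a same-day clue, give 10 µM EdU for 30 minutes and compare labeling across Maroon intensities, using a kit compatible with fluorescent proteins.
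4. If you need to see chromosomes, try sorting dim Maroon cells, a weaker promoter such as PGK or a tagged H2B. Check growth against cells without the marker before banking.

Freeze some of the current pool, but don't just wait for it to recover, because cells that silence the reporter may take over.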